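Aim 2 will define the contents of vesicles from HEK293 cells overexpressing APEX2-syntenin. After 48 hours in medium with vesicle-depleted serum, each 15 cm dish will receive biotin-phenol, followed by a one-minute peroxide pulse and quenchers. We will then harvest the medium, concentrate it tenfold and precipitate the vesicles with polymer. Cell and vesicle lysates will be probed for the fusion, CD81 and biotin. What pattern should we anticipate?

Review: Consider where the material sits at the moment of reaction. Some of the enzyme is in a dense cell layer, while the portion of interest is spread through all the liquid above it. Reagents that reach both need not label both. The dispersed portion can remain undetectable, probably owing to dilution, although consumption of reagent or quenching by the surroundings hasn't been ruled out.

I therefore expect a strong biotin smear from the cells and an almost empty vesicle lane, even if that sample contains plenty of fusion and CD81. You might conclude that the packaged enzyme is inactive or has few neighbours. Your tenfold concentration comes too late, since it only gathers vesicles that have already missed the reaction.

Move the isolation ahead of the labelling. Take off the untreated medium and label the cells on their own. Clear the medium at 300 × g and 2,000 × g, then concentrate and precipitate as proposed. Handle the intact pellet like a monolayer, changing solutions gently: 500 µM biotin-phenol for 30 minutes, 1 mM H2O2 for one minute, then quenching washes and lysis. This should give a broad vesicle smear. Judge it against a pellet denied peroxide, because the cell lane cannot vouch for the vesicles.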